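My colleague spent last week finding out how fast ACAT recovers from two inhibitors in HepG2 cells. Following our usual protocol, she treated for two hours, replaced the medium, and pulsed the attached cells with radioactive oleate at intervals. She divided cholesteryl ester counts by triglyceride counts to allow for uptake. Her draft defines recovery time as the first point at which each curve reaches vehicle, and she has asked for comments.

The pulse went into intact cells whose ACAT had just been blocked for two hours. By then, extra cholesterol is waiting near the enzyme, so a fraction of the normal active enzyme can produce a normal signal. The curves may cross vehicle early and keep climbing. Dividing by triglyceride counts does nothing about this cholesterol.

I recommend repeating the time course with substrate equalized. Dissolve each well in 75 µL of lysis buffer (2.5% CHAPS, 1 M KCl, 50 mM Tris, 1 mM EDTA, protease inhibitors). Combine 10 µL with 100 µL of mixed micelles made from 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. After five minutes on ice, start the reaction with about 10 nmol radiolabeled oleoyl-CoA on albumin. Stop with chloroform:methanol (2:1) after ten minutes at 37°C, run TLC, and count the ester band. Plot background-corrected activity per mg protein against vehicle harvested alongside.

For each compound, include a dose series without washout. Inhibition can persist through this preparation, but a drug that comes off during dilution would falsely appear to clear sooner.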